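Does identical equipment guarantee a fair comparison?

A coarse recording grid makes travelling brain waves look faster, probably by averaging away their fine structure. Conditions with more intricate waves suffer more, so the same grid can reverse the ranking of two conditions' speeds.

Likewise, calcium imaging underestimates how strongly neural activity propagates when it follows few neurons in slow frames. Animals with fewer recorded cells can seem to have different brain dynamics under the very same microscope and analysis.

In both, the error varies with something unevenly shared between groups.

**Worked case**

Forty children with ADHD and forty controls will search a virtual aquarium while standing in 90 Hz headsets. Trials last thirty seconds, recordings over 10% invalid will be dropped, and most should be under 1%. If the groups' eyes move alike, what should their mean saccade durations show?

The uneven quantity here, comparable to wave intricacy or neuron count, may be lost samples. Restless children can be harder to track, and gaps probably fragment saccades, which span only about five samples. If the ADHD group loses more, its saccades may look shorter, suggesting a motor difference that isn't there.

Neither the cutoff nor a low typical loss removes this risk. Plot duration against each child's percentage of invalid samples, and check that the groups overlap. Report the model of group, age and sex alongside one adding that percentage as a continuous slope, even if ADHD itself causes the loss. Only a difference that persists should be called robust to missing data.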